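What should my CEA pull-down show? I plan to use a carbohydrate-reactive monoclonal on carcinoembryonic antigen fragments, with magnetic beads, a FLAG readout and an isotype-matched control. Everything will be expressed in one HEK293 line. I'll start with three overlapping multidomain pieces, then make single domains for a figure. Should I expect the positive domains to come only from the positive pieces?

Best answer: Sticky beads are what people usually warn about, but your isotype control will reveal those. Look instead at the assumption that results from nested constructs must agree.

They would have to agree if trimming a protein left its remaining surface unchanged. But trimming might uncover a site or alter how the cell finishes nearby sugars. Those explanations are tentative, but the disagreement itself does occur. A fragment can also attract an antibody through sugars that are dispensable on the complete molecule.

Your multidomain pieces could thus understate where the antibody can bind, while a single domain could overstate its importance. If you build only the domains you expect to work, the figure will look consistent and could still omit the real site.

With coronavirus spike, an antibody can be negative on the S1 subunit and strongly positive on the N-terminal domain within it, even when both come from HEK293 cells. That is based on few antibodies, so for CEA it is a reason to check and gives no forecast of which domain will bind.

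Make all seven domains regardless, and test them alongside the larger pieces and intact soluble CEA. For any that binds, mutate every N-linked site individually, without skipping those bearing complex glycans, and compare titrations with wild type. Then put the candidate mutations into intact CEA, singly and together. Until binding drops there, report only binding to the isolated domain and a probable glycan contact.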